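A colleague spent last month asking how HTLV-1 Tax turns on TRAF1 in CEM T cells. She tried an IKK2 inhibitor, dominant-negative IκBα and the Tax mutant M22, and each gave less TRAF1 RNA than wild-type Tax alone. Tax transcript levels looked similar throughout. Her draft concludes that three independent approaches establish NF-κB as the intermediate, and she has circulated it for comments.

Compare TRAF1 at equal Tax protein before making that claim. Losing NF-κB activity can hasten Tax degradation in T cells despite steady mRNA, even from an NF-κB-independent promoter, so all three approaches may simply supply less inducer. Not every lab sees this, so she should blot those same cultures quantitatively. If Tax is down, she should dilute the wild-type plasmid in uninhibited cells, holding total DNA fixed, and plot induction against measured Tax. Only samples falling well below that curve support a role for NF-κB beyond maintaining Tax.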